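Biological functions share parts, so an alteration aimed at one can knock out a second, and we then overrate the first.

Take TKS5, a scaffold protein that gathers on cell compartments called endosomes. A double mutation meant to stop it binding lipids abolishes that gathering, so lipids seem indispensable. Yet losing lipid binding alone does little. The damaging substitution is the one that breaks association with a membrane protein.

Or take *Legionella*, where people delete the adaptor IcmS to learn which proteins need it for export. On entering stationary phase, the mutant also degrades a core piece of the export machine. Even proteins with no need for the adaptor then seem to depend on it. In each case, two losses are recorded as one.

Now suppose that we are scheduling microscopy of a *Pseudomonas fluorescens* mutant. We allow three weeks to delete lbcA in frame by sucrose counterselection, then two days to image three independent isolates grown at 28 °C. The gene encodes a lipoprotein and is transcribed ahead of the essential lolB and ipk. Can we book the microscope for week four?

Our intended loss, like lipid binding or the adaptor, is LbcA. The unintended one could be expression of lolB and ipk, since coding DNA can also contain promoters or stabilise a message. Unlike those other mutants, ours would be dead. We would spend week four screening wild-type colonies and might declare lbcA essential, so the protection has to be built into the allele.

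An in-frame deletion can fail here. In *P. aeruginosa* it isn't recovered, while a gentamicin cassette works only when facing along the operon. The evidence is slim, promoter rescue is untested, and for our species this is a suspicion. Still, start with a co-oriented aacC1 replacement, with its own promoter and no terminator. Preserve lolB's ribosome-binding site and start codon, counterselect on sucrose plus gentamicin, and leave the cassette in. Allow time to compare downstream transcripts with wild type, and book the microscope once PCR shows three isolates free of both vector and intact lbcA.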